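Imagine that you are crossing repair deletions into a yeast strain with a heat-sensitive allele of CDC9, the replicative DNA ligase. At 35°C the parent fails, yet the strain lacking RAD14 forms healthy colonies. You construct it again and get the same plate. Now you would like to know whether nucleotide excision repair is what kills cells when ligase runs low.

Your question assumes that ligase is still low in those colonies, and you haven't looked. Many heat-sensitive proteins are unstable, so anything that brings their level back up will improve growth. Ligase defects are also mutagenic. The strain generates variants, and its poor growth favors any that relieve the defect, possibly even at permissive temperature. When you built it twice, you applied that selection twice.

So the experiment to remember is an immunoblot, and it comes first. Take the wild type, the ligase mutant and the very isolates you plated. Grow them cool, give them three hours at 35°C, and probe for ligase and a loading control. Check that the single mutant's band has faded, then look at the doubles. If their bands persist, they cannot teach you how cells survive a ligase shortage. You may write only that rescue was associated with restored protein.

Next, remove another gene devoted to the pathway. Choose RAD2, because RAD1 and RAD10 also work in recombination. If growth doesn't improve, excision repair is an unlikely explanation.

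Then dissect fresh tetrads for each interaction you care about, including any you expected and missed. This error favors growth, so even a lethal combination can look neutral. Blot any rare survivors. A ligase degron gives you an independent test.

Can you now announce a suppressor? Not yet, because losing RAD14 might itself raise ligase levels, and we don't know how often suppressors arise. Backcross to see whether rescue separates from the deletion, put RAD14 back, and sequence the ligase allele.

You have earned the pathway model when ligase stays low, other deletions agree, and rescue follows the deletion and vanishes on complementation. A faint band alone won't do, since suppressors can also restore activity or bypass the defect. And if your allele makes a stable but inactive protein, the genetics must carry the argument.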